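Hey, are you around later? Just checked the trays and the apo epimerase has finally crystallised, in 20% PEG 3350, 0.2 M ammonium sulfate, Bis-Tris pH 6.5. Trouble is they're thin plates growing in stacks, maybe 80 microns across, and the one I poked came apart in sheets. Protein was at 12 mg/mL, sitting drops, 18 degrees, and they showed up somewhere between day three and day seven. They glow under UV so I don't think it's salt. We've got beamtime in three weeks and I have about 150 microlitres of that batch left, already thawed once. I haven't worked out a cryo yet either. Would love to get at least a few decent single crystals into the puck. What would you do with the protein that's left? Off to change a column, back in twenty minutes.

I'd spend it on microseeding, since stacked plates often grow singly from seeds at lower supersaturation. Crush one stack in 50 µL of reservoir and make tenfold dilutions down to 1 in 10,000. Leave the best remaining drops alone as your backup.

Spin the protein hard, keep it on ice and avoid refreezing. Set up 24 drops today at 12, 14, 16 and 18% PEG, same salt and buffer, with protein at 8 and 12 mg/mL and three seed dilutions. Use 1 µL protein, 0.8 µL reservoir and 0.2 µL seeds. Put another 25 µL or so into seeded drops with additives, such as 5% glycerol or 3% ethylene glycol, or pH 6.0 and 7.0, to try thickening the plates. That leaves about 100 µL for a second round in a week, around the best result or seeded into your original screen if everything still stacks.

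For cryo, try reservoir with the PEG a couple of percent higher plus 20% ethylene glycol or glycerol, made up to keep the salt and buffer unchanged. Practise on spare stacks, with a soak of a few seconds.

Freeze some existing plates this week too. A sheet teased off a stack and lifted on a mesh mount may diffract perfectly well, and rastering with a microfocus beam can find a single region at the edge.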